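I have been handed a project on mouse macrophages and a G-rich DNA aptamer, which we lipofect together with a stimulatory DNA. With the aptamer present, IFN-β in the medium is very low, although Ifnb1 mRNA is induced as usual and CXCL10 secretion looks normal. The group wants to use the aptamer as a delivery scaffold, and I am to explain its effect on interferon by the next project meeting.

First I must measure translation directly, because CXCL10 can escape a global shutdown that silences interferon, so its secretion cannot vouch for these cells. About eight hours after transfection, I will run polysome gradients with and without aptamer, checking viability alongside. Lost polysomes would indicate shutdown. I will then add equal foreign RNA to each fraction and quantify both transcripts against it. Ifnb1 moving lighter while Cxcl10 moves heavier would indicate escape. The direct evidence comes from human THP-1 cells, so these gradients must establish whether mouse macrophages behave similarly.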